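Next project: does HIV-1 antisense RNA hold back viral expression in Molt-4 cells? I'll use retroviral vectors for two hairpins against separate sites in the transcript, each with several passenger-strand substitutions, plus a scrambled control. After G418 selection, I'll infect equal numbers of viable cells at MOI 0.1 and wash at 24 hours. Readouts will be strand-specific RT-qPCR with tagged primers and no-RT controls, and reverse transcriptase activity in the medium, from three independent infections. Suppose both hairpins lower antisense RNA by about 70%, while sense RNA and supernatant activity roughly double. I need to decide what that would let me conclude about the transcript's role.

The obvious reading is that the antisense transcript restrains viral expression. Removing about 70% of it doubles both sense RNA and released reverse transcriptase activity, and two hairpins against separate sites agree, which makes a shared off-target effect unlikely. Tagged primers and no-RT controls support the strand assignments, and the supernatant assay confirms the rise independently of PCR.

What could undo this is the passenger strand. Each guide is complementary to antisense RNA, so its passenger is largely complementary to viral sense RNA and could silence it if loaded into Argonaute. The substitutions weaken that pairing, though, and should make cleavage inefficient. More decisively, any remaining silencing would lower sense RNA and virus output, whereas both go up. It could make me slightly underestimate the effect, but it could not produce the increase. The scrambled cells share the vector, selection and infection procedure, so those do not account for it either.

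The straightforward reading holds. I can conclude that the antisense transcript holds back HIV-1 expression in infected Molt-4 cells, with a roughly 70% knockdown giving about a twofold rise in sense RNA and virus production. I'll report each hairpin separately against the scrambled control, with the variation across the three infections. The conclusion is about the transcript's net effect, and whether it acts as an RNA or through its encoded protein is a question for later work.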